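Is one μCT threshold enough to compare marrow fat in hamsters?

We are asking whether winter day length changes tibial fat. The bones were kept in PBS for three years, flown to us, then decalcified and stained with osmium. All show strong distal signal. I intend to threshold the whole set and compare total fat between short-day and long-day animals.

Best answer: One threshold is fine, but first establish which bones kept their marrow. Long-stored, flown tibiae can split proximally and leak, lowering proximal and total fat enough to mask an effect while distal signal stays strong. Blind to day length, inspect the cross-sections for broken cortex with lost or escaping marrow. Use only intact bones for proximal and total results. This rests on limited mouse evidence, so check it by comparing ruptured and intact hamster bones, region by region, within each sex and photoperiod.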